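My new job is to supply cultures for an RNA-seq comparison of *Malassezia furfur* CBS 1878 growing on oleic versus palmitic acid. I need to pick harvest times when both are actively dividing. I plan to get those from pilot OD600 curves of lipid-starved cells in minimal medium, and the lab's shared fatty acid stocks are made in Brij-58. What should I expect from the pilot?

With those stocks, I might get no growth phase to sample. Starved cells of this strain can fail to grow on oleic acid in Brij in minimal medium, and the same may apply to palmitic acid, though evidence there is thinner. The reason is unsettled, but I could spend the sequencing budget on stalled cells.

In 1% Tergitol NP-40, I can expect growth with either acid and none from the detergent itself. I will make separate 10 mM stocks in 10% Tergitol, warm and filter them, and dilute tenfold to 1 mM, rewarming the palmitic acid first.

The pilot will run for 72 hours at 33°C, with cell-free blanks, a modified Dixon culture to check the inoculum, and a Tergitol-only culture. That last control matters for timing, because an early rise could reflect carried-over lipid. Palmitic acid aggregates can also mimic growth, so I will look for buds.

I will schedule each harvest for when its Tergitol curve is still climbing and clearly above the carrier-only curve.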